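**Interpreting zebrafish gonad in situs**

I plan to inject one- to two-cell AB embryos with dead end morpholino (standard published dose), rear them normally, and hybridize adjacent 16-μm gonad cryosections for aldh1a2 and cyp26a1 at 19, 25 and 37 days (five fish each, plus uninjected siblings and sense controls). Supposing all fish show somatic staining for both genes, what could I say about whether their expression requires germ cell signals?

If you wrongly concluded that expression is independent of germ cells, the likeliest culprit would be incomplete ablation, which neither sense probes nor uninjected siblings would reveal. The morpholino is long gone by 19 days, but it only needs to act early. Without Dead end, primordial germ cells mismigrate and lose their identity or die, and the soma doesn't replace them. The standard dose usually leaves the great majority of fish without germ cells. An occasional poor injection is plausible, but explaining your result would need survivors in essentially all fifteen fish. You would also probably notice, since germ cells are large and distinctive in sections. A vasa probe on a spare section would document their absence.

The other way to go wrong is to overread differences from siblings. Gonads without germ cells develop as testes, whereas the siblings will include females, so differences in intensity or distribution could reflect sex and cell composition. That limits quantitative comparisons, but doesn't undermine the presence of staining. At 37 days, compare with sibling males.

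You could reasonably conclude that germ cell signals aren't required for somatic gonadal expression of aldh1a2 or cyp26a1 at 19 to 37 days. Because the germ cells were lost before the gonad formed, this supports independence for both switching the genes on and maintaining them through that period. It leaves open whether germ cells adjust their levels, or are needed for the pattern in a differentiated ovary.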